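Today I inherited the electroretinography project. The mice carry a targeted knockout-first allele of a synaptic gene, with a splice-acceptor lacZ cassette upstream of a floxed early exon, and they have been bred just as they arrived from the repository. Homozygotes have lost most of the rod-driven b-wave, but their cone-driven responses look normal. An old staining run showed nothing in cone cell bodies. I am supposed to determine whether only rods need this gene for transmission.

First I need to remove that exon in the germline and record from verified nulls. Despite its name, this allele works as a gene trap, with every coding exon still present. Transcripts that skip the cassette could sustain cones while leaving rods short, and more recordings from the same line would never tell me.

I will check that losing the exon shifts the frame, cross carrier males to Sox2-Cre females, backcross to remove Cre, and intercross. After confirming protein loss with a validated antibody on a blot, I will record both responses in deletion, trap and wild-type mice of matched age and background, keeping heterozygotes apart. Leakage is only a possibility so far, so I will also assay normal transcript and full-length protein in the trap.

That staining does not reassure me either, because a synaptic protein could sit entirely in the terminals. I want whole cones imaged with a tagged allele, or single-cell expression data across development.

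For now, my summary will say that this allele produced no detectable cone defect.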